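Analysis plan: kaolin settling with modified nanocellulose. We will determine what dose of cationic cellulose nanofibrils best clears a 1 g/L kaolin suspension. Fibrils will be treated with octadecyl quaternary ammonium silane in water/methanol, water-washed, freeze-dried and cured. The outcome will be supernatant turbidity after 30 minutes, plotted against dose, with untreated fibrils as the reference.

Dose curves will be meaningful only if the fibrils carry silane. With this washing order, conventional pH 4 treatment leaves practically none on at least one variety of nanofibril, whereas pH 8 gives lasting silane and positive charge. We will therefore premix the silane at pH 8 for 2 h at room temperature and react it with the fibrils for 24 h.

Clay-free blanks will account for turbidity from the product, which includes roughly 10 µm particles. A batch will enter the analysis when, after water and ethanol washing, its zeta potential is positive and its infrared bands near 2850 and 1467 cm⁻¹ exceed the reference.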